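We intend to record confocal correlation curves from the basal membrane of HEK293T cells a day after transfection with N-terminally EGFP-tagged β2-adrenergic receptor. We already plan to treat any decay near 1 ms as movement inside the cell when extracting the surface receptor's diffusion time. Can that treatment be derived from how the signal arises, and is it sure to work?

For this construct in these cells, you can rely on it. The millisecond decay is intracellular diffusion, and it appears even when blots detect no free EGFP. The model follows in five steps.

1. The membrane cuts through a roughly Gaussian focus. Surface receptors leave along two lateral axes, each contributing a factor of 1/√(1 + τ/τslow). Together they give M(τ) = 1/(1 + τ/τslow), with τslow around 100 ms.

2. The same focus covers some cytoplasm, where material can also leave along the optical axis. With a calibrated axial-to-lateral ratio s, the axial time is s² times the lateral time. Thus C(τ) = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))].

3. Independent populations contribute additively, giving (1 − f)·M + f·C. The fast fraction f is usually a fifth to a third.

4. EGFP also visits a dark state, with fraction T and relaxation time τT near 5 µs. This is far quicker than either transit, so it enters as a multiplier. With apparent particle number N and offset G∞, we obtain

   G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)·M(τ) + f·C(τ)] + G∞.

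5. A blinking exponential lacks the long tail of C. Using one instead leaves patterned weighted residuals despite almost the same adjusted R², so judge the fit by its residuals.

The derivation gives two predictions to confirm on a few cells. A larger volume takes longer to cross, so changing the pinhole from 50 to 100 µm at fixed power lengthens τfast, whereas a blinking time barely moves. Shifting the focus inward samples more cytoplasm, so f climbs from roughly 0.2 to 0.4 with unchanged diffusion coefficients.

None of this identifies the moving material. Vesicles carrying intact receptor are plausible, but soluble fluorescence is not excluded, and f is not established as a measure of trafficking. Go ahead with the model, make both checks, and report the component as fast intracellular diffusion.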